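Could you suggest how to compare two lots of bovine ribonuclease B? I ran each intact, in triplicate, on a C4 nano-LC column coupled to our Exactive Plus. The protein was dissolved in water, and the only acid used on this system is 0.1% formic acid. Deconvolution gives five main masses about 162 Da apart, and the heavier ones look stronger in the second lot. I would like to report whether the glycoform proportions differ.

You can assign and integrate these peaks in the usual way. Extra masses need more suspicion when the solvents contain trifluoroacetic acid (TFA), which clings to proteins in steps of 113.993 Da and can imitate glycoforms. On an Exactive, those adducts may survive in-source collision-induced dissociation and need gentle activation in the collision cell. Your system sees only formic acid, so there is no reason to change the acquisition. Your spacing also matches hexose, at 162.053 Da, as expected for this protein's high-mannose series.

1. Deconvolute all six runs with identical settings, using a retention window that covers every glycoform.
2. Match the masses to the protein carrying five to nine mannoses, allowing for its disulfide bonds.
3. Keep species with clean isotope patterns above a fixed threshold in all three runs of a lot.
4. Divide each intensity by the summed glycoform intensity in that run.
5. Compare the differences between lots with the scatter among injections.

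Report the compositions as proposed, since intact mass does not establish glycan structure.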